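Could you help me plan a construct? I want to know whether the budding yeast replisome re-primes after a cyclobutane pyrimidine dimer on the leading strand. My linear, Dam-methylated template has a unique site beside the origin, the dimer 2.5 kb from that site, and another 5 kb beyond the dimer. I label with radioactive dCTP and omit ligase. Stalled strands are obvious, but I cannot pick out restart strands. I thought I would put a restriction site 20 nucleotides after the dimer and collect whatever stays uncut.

Give yourself three sites before you order the construct. A cut at 20 nucleotides preserves short gaps, but it can also spare enough lagging-strand daughters to mislead you. Many of the molecules you want can tolerate a wider window, because their gaps may run past 85 nucleotides.

1. Place unique sites at approximately +20, +55 and +85 from the dimer, each for a different enzyme that requires duplex DNA. You can then adjust the window without cloning again.

2. Retain your 5 kb tail. With only a few hundred bases there, molecules that unwound without restarting would comigrate with full-length products.

3. After labelling, cut at the origin-side site to remove the variation in leading-strand start position. Recover the 7.5 kb band from a native gel by electroelution.

4. Set up three DpnI digests, supplemented with the +20 enzyme, the +20 and +55 enzymes, or the complete set.

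5. Run each on a native gel and turn the lane into a denaturing second dimension. Beneath the resistant 7.5 kb position, look for a 2.5 kb stalled strand and a restart strand of 5 kb minus the gap. A smear of a few hundred nucleotides marks Okazaki fragments from the other daughter. Do not substitute a distant diagnostic cut for this gel, as that daughter would be cleaved too.

6. Adopt the least extensive digest that loses the smear and retains both leading-strand products.

7. Repeat without the dimer, and separately without a required firing factor such as DDK. Both products should disappear each time. The second control excludes replication-independent labelling.

If the smear persists, try lower salt with polymerase delta present, although why this can help is unknown. That suggestion and the distances rest on qualitative observations in one system, so judge them by step 5. Treat your final signal as a minimum, because gaps ending before your last cut are lost.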